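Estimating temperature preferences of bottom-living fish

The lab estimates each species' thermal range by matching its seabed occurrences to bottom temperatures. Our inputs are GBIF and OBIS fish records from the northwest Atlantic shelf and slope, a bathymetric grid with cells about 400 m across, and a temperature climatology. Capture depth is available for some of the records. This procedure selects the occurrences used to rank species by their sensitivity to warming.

A fish caught on the bottom sits exactly where a seafloor filter draws its line, so a small error in depth, location, or bathymetry can put it underground. Dropping all such entries can remove about half of the records with depths, far more than simple error estimates suggest. As little as a twentieth of what remains may be benthic. Because the losses fall mainly on the shelf, they could also shift the estimated thermal ranges.

1. Draw the 500 m contour and exclude captures listed as deeper than this on its shallow side. This finds only errors that cross zones, often a few in a thousand.
2. Place records lacking depth in zones by position and tag them. They remain useful for coverage and richness.
3. Find d = capture depth − grid depth, with downward positive, and take t from the documented depth accuracy. Assign d < −t to the water column, |d| ≤ t to the bottom, and d > t to a flagged group. The margin allows for imperfect measurement. List inshore records without a cell apart, as they cannot be tested.
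4. Run a random sample before planning around any loss rate. Evidence from other labs is mixed, and our sources may behave differently.
5. Report the contour exclusions and pixel flags as two figures, because they answer different questions. Leave flagged records out of the habitat split but save them, since they may be correct.
6. Plot the flags and count them by dataset, station, decade, and zone. Modest offsets hint at grid resolution, whereas large or repeated ones hint at metadata faults.
7. Follow familiar bottom dwellers, such as flatfish, through the classification. The labels reflect position alone and may miss them.
8. Repeat with several values of t, reporting the counts and species rankings. A looser margin is not guaranteed to restore most records.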